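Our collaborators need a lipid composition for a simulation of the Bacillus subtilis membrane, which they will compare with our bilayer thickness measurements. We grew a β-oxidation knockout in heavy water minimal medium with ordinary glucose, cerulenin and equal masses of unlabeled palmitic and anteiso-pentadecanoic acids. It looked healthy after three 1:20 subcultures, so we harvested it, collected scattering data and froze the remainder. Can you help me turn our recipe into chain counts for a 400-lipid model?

The recipe cannot give you those counts, because your cells may still contain their own fatty acids. Three subcultures predict an inherited share of 1/8,000, but that assumes synthesis ceased the moment cerulenin arrived. Healthy growth does not verify this. Clearing native chains and adapting can take five to eight subcultures, possibly because some synthesis persists. The explanation is untested and the range has narrow support, so check as follows.

1. Prepare fatty acid methyl esters from the frozen cells and run GC/MS. Quantify all chains, especially iso-branched species and anteiso-17:0. Cell-made chains will be partly deuterated, so their broader, earlier peaks and mass spectra separate them even from matching supplements.

2. Agree on a tolerable native fraction with your collaborators. If the sample meets it, go to step 7. Otherwise, either model the full measured mixture or regrow.

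3. To regrow, titrate your cerulenin lot, starting around 50 µg/mL. Choose a dose that prevents growth unless fatty acids are provided, and add it freshly made at inoculation.

4. Give cells adapted to heavy water 8 mg/L of each acid with 10 g/L fatty-acid-free serum albumin. Subculture 1:20 at an OD600 of 0.8–1.0, and have supplies for at least eight rounds.

5. Alongside each round, inoculate medium containing cerulenin without fatty acids. Growth shows that inhibition has failed, while its absence still leaves slow synthesis possible.

6. Run GC/MS at every round, and let that result decide when to stop. Continue until native chains meet the agreed limit, rechecking the inhibitor if they stall. Then repeat the scattering and analyze that same harvest.

7. Multiply each chain's measured mole fraction by 800, assuming two chains per lipid. Cells set their own ratio, so even complete replacement need not reproduce your feed.

If the frozen material is unusable, describe the existing data as coming from three subcultures with an unknown native fraction, and do not use them to validate a two-chain model.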